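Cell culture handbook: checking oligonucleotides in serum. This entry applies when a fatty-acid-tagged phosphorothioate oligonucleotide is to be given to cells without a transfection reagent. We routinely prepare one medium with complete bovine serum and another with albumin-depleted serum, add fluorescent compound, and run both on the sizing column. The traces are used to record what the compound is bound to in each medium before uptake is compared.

1. Measure Kd for bovine albumin, lipoproteins, transferrin and histidine-rich glycoprotein, because the backbone binds proteins independently of the tag.
2. Measure molar binding-site concentrations, C, in both media, because depletion can remove other proteins.
3. Calculate w = C/Kd and trace-level shares w/(1 + Σw). Scarce, tight binders can outrank lipoproteins, leaving the peak at 60–80 kDa without albumin.
4. Never label that peak "albumin" from position alone, since similarly sized proteins overlap.
5. Confirm carriers by selective depletion and add-back, because these predictions are unverified for bovine serum.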